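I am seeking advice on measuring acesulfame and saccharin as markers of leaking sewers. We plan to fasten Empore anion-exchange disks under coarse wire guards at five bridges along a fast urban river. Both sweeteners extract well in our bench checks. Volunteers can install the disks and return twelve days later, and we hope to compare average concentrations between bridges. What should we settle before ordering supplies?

Order 0.2 µm polyethersulfone membranes as well. Wire leaves the disks effectively bare, and their structure may begin failing after roughly seven days in rapid flow. Your volunteers could bring back material that is troublesome to unmount, dry and elute. Without membranes, stay at about one to four days and report only detection or non-detection. Evidence for the lifetime is narrow, so hang extras at one bridge and examine them at intervals.

Next, let calibration set the return date. Some herbicides reach half their equilibrium load in six days even through a membrane, and your sweeteners need their own measurements. Expose covered disks to regularly renewed, spiked river water at realistic flow and temperature. For each sweetener, fit M(t) = M∞(1 − exp(−kt)), take the linear slope through time ln(2)/k, and divide by the mean water concentration to get Rs.

Calculate bridge averages as M/(Rs × t). Keep the twelve-day visit only if including points through day twelve hardly shifts either slope. Otherwise collect sooner to avoid underestimates. Have volunteers note each disk's condition, and compare replicates.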